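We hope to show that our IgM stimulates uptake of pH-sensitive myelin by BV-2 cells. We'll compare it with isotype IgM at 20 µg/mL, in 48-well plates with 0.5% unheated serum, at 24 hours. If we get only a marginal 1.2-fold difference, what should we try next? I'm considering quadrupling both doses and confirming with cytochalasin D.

You would be tuning the experiment to widen a gap between two additives. That rewards conditions in which the comparator inhibits just as much as conditions in which the candidate works.

Your comparator, control IgM, can itself lower 24-hour myelin uptake, though nobody should assume every product does. A better ratio at the higher dose might therefore promote an inactive antibody. Cytochalasin wouldn't expose the mistake, because it abolishes basal uptake too.

Make your first addition a vehicle group, with cells, myelin and matching buffer on each plate. Then run both antibodies at 20 and 80 µg/mL in at least three independent experiments. Report each against vehicle and against the other, with intervals calculated from log ratios. You have stimulation when your antibody's interval over vehicle stays above 1, and specificity when it beats the isotype as well.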